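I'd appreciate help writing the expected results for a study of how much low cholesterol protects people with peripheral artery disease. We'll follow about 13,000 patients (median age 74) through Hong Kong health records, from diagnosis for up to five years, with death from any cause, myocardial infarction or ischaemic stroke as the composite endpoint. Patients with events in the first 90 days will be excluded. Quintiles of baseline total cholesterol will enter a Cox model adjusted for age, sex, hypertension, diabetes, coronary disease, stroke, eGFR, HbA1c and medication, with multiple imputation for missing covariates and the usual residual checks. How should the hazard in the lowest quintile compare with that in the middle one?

The difficulty is what low cholesterol signifies at age 74 with peripheral artery disease. Frailty, malnutrition, cancer, heart failure and the inflammation of limb ischaemia all lower it while raising mortality, and your model captures little of this. These conditions act over years, so a 90-day exclusion removes only the most imminent deaths.

Compare the rough sizes. Your lowest quintile might sit 1–1.5 mmol/L below the middle, perhaps 1 mmol/L of that being LDL. That could reduce atherosclerotic events by about 20–25%. However, perhaps 40% of patients will reach the endpoint, mostly through death, often from causes cholesterol lowering barely affects. If 40% of events are responsive, the composite benefit is only around 10%. Against that, suppose serious illness triples the hazard and affects 30% of the lowest quintile versus 15% of the middle. This alone gives a ratio of 1.6/1.3, or about 1.23, enough to outweigh the benefit.

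Low values also identify people treated intensively because their vascular disease is worse. Medication adjustment only partly corrects this, and neither imputation nor residual checks will recover unmeasured severity.

I would write that the lowest quintile is expected to have a higher hazard than the middle, roughly 1.1–1.4, within a reverse-J or U-shaped curve driven mainly by death. This would neither measure protection nor show that lowering cholesterol harms. Report infarction and stroke separately with death as a competing event, add one- and two-year landmark analyses, and adjust for albumin, cancer, heart failure and limb severity where available. Expect the excess to shrink, though perhaps not disappear.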